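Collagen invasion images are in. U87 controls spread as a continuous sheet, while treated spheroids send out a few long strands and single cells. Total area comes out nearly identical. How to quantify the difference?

I'd use solidity (area divided by convex hull area) as the main readout, since sheets score near one and strands score much lower. In Fiji:

1. Threshold all images consistently, then use Analyze Particles to separate the main body from detached objects.
2. Measure the main body's solidity, including attached strands.
3. Count detached cells and measure their distances from the original spheroid edge.
4. Count and measure strands above a fixed cutoff, such as 50 µm.

If thresholding breaks the strands, plot the occupied fraction of concentric rings instead, where sheets drop sharply and sparse invasion leaves a long tail. Summarise per spheroid, compare across independent experiments, and report total area too, to show that the pattern changed while coverage didn't.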